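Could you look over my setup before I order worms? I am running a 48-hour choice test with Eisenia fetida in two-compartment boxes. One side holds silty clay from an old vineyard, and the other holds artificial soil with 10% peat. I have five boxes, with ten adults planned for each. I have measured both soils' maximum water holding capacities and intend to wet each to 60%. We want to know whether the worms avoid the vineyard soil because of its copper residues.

Bring both sides to the same matric potential, about −40 hPa or pF 1.6, before adding any worms. Artificial soil gets there at roughly 55% of capacity. Your clay binds water much more tightly and could be around −1,600 hPa at 60%, so worms might leave it simply to avoid drying out. You would score that as copper avoidance.

Pack three cores per soil as you will pack the boxes, and record their dry bulk density. Saturate them, then measure equilibrium water contents from pF 0 to at least 2.5 with a suction table and pressure plate. Fit retention curves and find the artificial soil's suction at 55%. Read the clay's volumetric water content at that suction, multiply by water density and divide by bulk density to get grams of water per gram of dry soil. Natural soils often land at 65–80% of capacity.

After two days, check both halves of a spare box with a tensiometer. The target is a practical one borrowed from reproduction testing. Texture and pH can still influence choice, so include a similar clean clay if possible.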